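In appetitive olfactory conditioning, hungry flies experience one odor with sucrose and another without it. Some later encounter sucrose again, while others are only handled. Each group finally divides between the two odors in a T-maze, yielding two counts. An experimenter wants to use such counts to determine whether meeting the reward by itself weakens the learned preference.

Let R flies choose the rewarded odor and U the other. The index P = (R − U)/(R + U) reflects memory plus innate odor bias. Averaging reciprocally trained sets approximately cancels the bias.

Time and handling also affect P. Parallel controls share those influences, so D = P(control) − P(sucrose) isolates the exposure's effect.

However, every exposure happens somewhere, and D depends on that setting. Expect it to be near zero in maze tubes, near zero when a novel odor accompanies the sugar, and positive in housing-type agar vials without added odor. Extra replication in the convenient maze cannot recover an effect that was never induced.

It follows that both groups belong in unscented housing-type vials. Give five minutes of sucrose paper or plain paper three hours after training, restore sugar-free housing, and estimate D at six hours from at least ten replicates each.

The setting rule is empirical and rests on one laboratory's work. It cannot be derived from context mismatch, because vial-trained flies also respond in vials. Check alternative containers against vials, and interpret positive D as reduced expression rather than erasure.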